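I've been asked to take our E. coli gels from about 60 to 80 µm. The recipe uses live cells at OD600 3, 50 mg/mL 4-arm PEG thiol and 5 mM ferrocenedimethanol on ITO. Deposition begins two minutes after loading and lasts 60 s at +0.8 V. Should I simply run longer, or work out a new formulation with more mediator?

Uneven settling before deposition is the obvious worry, but the fixed two-minute wait takes care of it.

Running longer does assume that some oxidant is left over after other consumers have had theirs. Live cells probably reduce the mediator, and when supply barely exceeds that drain, extra time adds charge with almost no gel. That happens below about 2 mM. Our recipe is at 5 mM, where this very formulation is known to thicken with time, so I have no reason to reformulate.

Thickness goes roughly as the square root of time, giving 60 × (80/60)², or about 107 s. The target is also below the practical ceiling of around 100 µm. I'll keep the mixture and run for 110 s.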